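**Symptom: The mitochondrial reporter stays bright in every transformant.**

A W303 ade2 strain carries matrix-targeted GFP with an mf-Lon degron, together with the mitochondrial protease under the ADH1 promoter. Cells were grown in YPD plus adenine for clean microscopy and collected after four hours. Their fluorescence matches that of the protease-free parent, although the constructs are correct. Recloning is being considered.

**Likely cause:** The cells still have adenine. Degradation in ade2 yeast becomes apparent only as adenine is exhausted and growth slows. Strong protease expression does not bypass this requirement, and even synthetic medium blocks loss at 50 mg/L adenine.

**Remedy:** Retest the existing transformants before rebuilding anything.

1. Prepare synthetic complete medium with 2% glucose and 19 mg/L adenine, counting any adenine already in the supplement mix.
2. Inoculate a fresh colony into 5 mL in a 50 mL tube.
3. Shake for 16–18 hours at 30°C and 180 rpm. Let the culture redden, and do not add adenine to clear the color.
4. Image directly, with no outgrowth in fresh medium, beside equally aged protease-free and degron-free cultures.

**Expected outcome:** A working strain loses most of its signal in roughly four cells out of five, or more.

**Caution:** Plain YPD is untested as a substitute. The mechanism is unknown and the evidence comes mainly from W303 reporter imaging, so verify the diagnosis with a parallel culture kept in high adenine.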